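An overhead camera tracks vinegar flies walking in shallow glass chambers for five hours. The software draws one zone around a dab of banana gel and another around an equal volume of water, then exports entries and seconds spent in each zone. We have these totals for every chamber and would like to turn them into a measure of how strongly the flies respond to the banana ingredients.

Rerun the gel directly against a size-matched, lasting droplet of plain agar, and run agar against water in other chambers. To see why, write zone time schematically as W for water, W + P for a persistent moist object, and W + P + F once food is added. Gel minus water gives P + F, which can be large even when F is zero. Gel minus agar approximates F, provided agar mimics the object, while agar minus water checks P. Calculate each difference within its own chambers, and never derive one from the others, because time at a blank depends on its neighbour.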